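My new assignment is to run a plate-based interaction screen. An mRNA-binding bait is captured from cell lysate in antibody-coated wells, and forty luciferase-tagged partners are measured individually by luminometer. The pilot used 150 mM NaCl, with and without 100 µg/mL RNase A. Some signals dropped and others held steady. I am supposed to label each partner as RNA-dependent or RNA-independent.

I cannot label the steady ones yet. Whatever the detector, RNA buried in a compact particle may survive this treatment and keep tethering a partner. I don't know how common that is, so I will retest them, digesting at 150, 450 and 600 mM NaCl before capture, with enzyme-free wells at every level.

After normalizing luminescence to captured bait, I will divide treated by untreated at matching salt. A drop appearing only at high salt indicates protected RNA. Steady ratios suggest protein-mediated binding. Anything that salt alone removes stays unclassified while I try intermediate concentrations.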